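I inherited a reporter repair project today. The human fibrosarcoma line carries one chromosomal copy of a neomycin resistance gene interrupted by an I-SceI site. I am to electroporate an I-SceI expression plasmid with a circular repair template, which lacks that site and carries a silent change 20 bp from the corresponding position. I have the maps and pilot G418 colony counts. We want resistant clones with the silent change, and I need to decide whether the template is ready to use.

A hasty redesign would move my silent change a kilobase away and make it harder to recover. That spacing belongs to donors cut within their homology while the chromosome remains intact, where nearby edits are often lost and digestion before electroporation can cost colonies.

My I-SceI site is in the chromosome, and the template is never cut. Sequence close to a chromosomal break is copied most often, so 20 bp suits the job. I will use the template unchanged, select in G418 alongside a no-nuclease control, and sequence the resistant clones.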